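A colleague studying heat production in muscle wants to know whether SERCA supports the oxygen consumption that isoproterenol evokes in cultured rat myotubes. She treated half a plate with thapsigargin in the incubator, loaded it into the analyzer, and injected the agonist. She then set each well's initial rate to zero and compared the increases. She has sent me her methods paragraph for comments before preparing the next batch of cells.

Record respiration before the cells receive any thapsigargin, and measure the response from there. In adipocytes, this drug can raise the resting rate while leaving the stimulated peak intact. If myotubes behave similarly, zeroing after pretreatment turns that whole rise into apparent inhibition. The evidence is thin and comes from cultured mouse brown fat cells lacking UCP1, so she needs to measure the shift in muscle herself.

I recommended this procedure for the next batch.

1. Prepare medium with glucose and 2% fatty-acid-free albumin, bearing in mind that albumin may bind some drug.
2. Measure the untreated rate and call it B.
3. Deliver 5 μM thapsigargin or vehicle from port A. Read at six-minute intervals for about an hour to establish D.
4. Deliver 100 nM isoproterenol and keep reading through the peak, P.
5. Add oligomycin to test whether the response is ATP-linked, followed by antimycin A to reveal nonmitochondrial consumption.
6. Plot the traces without zeroing. Compare the drug effect (D − B), the later increment (P − D), and the total rise (P − B) across groups.
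7. Calculate the sensitive fraction from group means as 1 − (P − B)drug / (P − B)vehicle.

A smaller total rise makes dependence plausible once toxicity is excluded. A smaller increment with an intact total rise shows only that the starting point moved. Subtracting drug-only wells is no substitute, since it presumes that the two treatments have additive effects.

An intact peak can also hide compensation or a respiratory ceiling. She should test spare capacity with FCCP in parallel wells and seek independent confirmation through SERCA2 knockdown and chelation with 20 μM BAPTA-AM, remembering that muscle can also express SERCA1. Finally, she needs a positive control to show that the assay detects inhibition. Blocking ATGL and HSL together should remove most of the response in UCP1-knockout brown adipocytes, but she must validate a control for myotubes.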